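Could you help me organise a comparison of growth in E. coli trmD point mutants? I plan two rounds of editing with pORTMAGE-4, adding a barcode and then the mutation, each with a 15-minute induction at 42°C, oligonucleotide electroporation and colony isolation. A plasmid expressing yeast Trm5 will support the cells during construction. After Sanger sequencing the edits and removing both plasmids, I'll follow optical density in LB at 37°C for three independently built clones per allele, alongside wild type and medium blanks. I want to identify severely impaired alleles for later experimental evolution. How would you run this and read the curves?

The delicate stage begins when Trm5 is removed. TrmD makes the essential tRNA modification m1G37, so badly impaired cells then face strong selection, and a faster suppressor can take over within a few passages while Sanger sequencing still shows the intended allele. Independent clones and minimal outgrowth should keep this manageable, although a shared suppressor route could affect several clones.

Mutations acquired during editing are a smaller concern. Mismatch repair is inhibited only transiently, and two rounds are unlikely to give all three clones the same spurious defect.

The plan is suitable. Grow cells at 30°C between inductions, cure pORTMAGE first, and freeze stocks before curing Trm5. Confirm plasmid loss, incubate long enough to recover small colonies, and freeze these promptly. Start cultures at matched low density, reading every ten minutes with shaking for 24 to 48 hours. Fit the logarithm of blank-corrected density during exponential growth and express rates relative to wild type. Prioritise alleles that are consistently slow, roughly half the wild-type rate or less, and recover when Trm5 is restored. An unusually fast clone or late acceleration calls for restreaking and genome sequencing, while failure to lose Trm5 suggests lethality. Sequence the chosen founders before evolving them.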